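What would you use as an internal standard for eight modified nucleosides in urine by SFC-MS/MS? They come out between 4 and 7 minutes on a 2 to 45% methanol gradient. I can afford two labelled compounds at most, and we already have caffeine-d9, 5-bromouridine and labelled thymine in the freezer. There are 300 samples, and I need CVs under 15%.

I'd buy labelled versions of two of your analytes, one eluting early and one late, and use 5-bromouridine as a third standard. Urine suppression can change sharply across a three-minute window, so close elution matters most.

Without seeing your list, my picks would be labelled pseudouridine and 1-methyladenosine if you measure them and they are well spaced, since pseudouridine fragments unusually and 1-methyladenosine is unusually basic, making both hard to cover with a surrogate. If one analyte carries the study's main question, give it one of the labels. Choose carbon-13 or nitrogen-15 where affordable, at least 3 Da heavier, because deuterium can shift retention.

Bromouridine should fall in or near your window and suits the uridine derivatives. Caffeine-d9 and thymine will probably elute too early to correct suppression. Near your 2% start, the spray can also pulse because the flow is mostly CO2, and a standard eluting there would pass that scatter into every ratio. If replicate injections show erratic areas only for your earliest nucleosides, try starting a few points below the modifier percentage the first one needs, and recheck resolution.

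I'd work in this order:

1. Before buying, spike the eight analytes and bromouridine into at least six urines, from dilute to concentrated. Subtract the endogenous signal and compare responses with solvent standards. Let the analytes that bromouridine tracks worst decide your final purchases.
2. Add the internal standards first, at roughly mid-range concentrations. Start with 20 µL of urine and 180 µL of 1:1 acetonitrile and methanol, centrifuge and inject 1 to 2 µL.
3. Assign each analyte the standard that gives the most consistent recovery across those urines, and fix the pairings before the study. Replicates of one pool can give excellent CVs while hiding differences between donors.
4. Run the 300 in randomised batches, with a pooled QC every ten injections to track drift and confirm your 15% target.

If an analyte still fails, dilute further or bring all the urines to the same creatinine concentration, which evens out suppression. Phenylboronic acid SPE is the next step, as it captures ribonucleosides while removing most salts, but it loses deoxy and 2'-O-methyl nucleosides.

Keep any alkaline steps brief and cold, because 1-methyladenosine rearranges to N6-methyladenosine and can badly inflate that result.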